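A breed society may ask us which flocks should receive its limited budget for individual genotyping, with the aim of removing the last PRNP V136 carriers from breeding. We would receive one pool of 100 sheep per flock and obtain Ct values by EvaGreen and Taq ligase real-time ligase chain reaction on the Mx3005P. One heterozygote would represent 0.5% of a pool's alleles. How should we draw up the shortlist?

1. Keep the 75°C read hold to its reliable minimum, starting at 30 seconds. This matters most. At 40 seconds, wild-type signal arrives about two cycles earlier and both limits deteriorate about threefold, so a flock with a carrier could be left off the list.

2. Run frequency standards and fit Ct = a + b × log10(frequency). Never approve the program on efficiency alone, since an overlong hold leaves it intact.

3. Include about 25 wild-type samples, because some background always remains. Record their mean Ct as m and their standard deviation as s.

4. Compute 10^((m − k × s − a)/b), taking k as 3 for detection and 10 for quantification. Repeat the measurements after any timing edit, which can shift both limits.

5. Test known genomic mixtures, including 0.5%, to confirm accuracy at the single-carrier level.

6. Shortlist every flock above the detection limit. If that limit is comfortably below 0.5%, leave the negative flocks off. Otherwise, retest them in smaller pools, where one carrier contributes a larger share.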